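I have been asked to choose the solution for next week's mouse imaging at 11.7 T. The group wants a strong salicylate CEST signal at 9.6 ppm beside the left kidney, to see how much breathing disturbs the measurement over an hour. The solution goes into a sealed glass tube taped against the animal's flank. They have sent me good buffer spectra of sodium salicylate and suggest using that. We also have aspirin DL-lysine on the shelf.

Is there any reason for me to distrust the buffer spectra? There would be if this were going into a vein. Blood and liver esterases rapidly turn silent aspirin into salicylate, and it can then give stronger kidney contrast than salicylate itself, seemingly because more arrives. For that job I would compare both compounds in animals.

But this solution stays behind glass. It meets no enzymes, and I set its concentration when I fill the tube. Aspirin would start almost silent and creep upward as it hydrolyzed, adding drift to a measurement of stability. The spectra apply directly, so I will use sodium salicylate.

I will match the concentration and pH of their buffer sample, let the tube reach a steady temperature against the mouse, and collect a B0 map. Then I will repeat 3-second, 6 µT saturation at +9.6 ppm every 10 seconds, with unsaturated references. For each frame I will calculate ST as one minus the ratio of saturated to unsaturated signal. I will leave the series unsmoothed, because the fluctuations are what they want, and compare its standard deviation with that of the same tube held still.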